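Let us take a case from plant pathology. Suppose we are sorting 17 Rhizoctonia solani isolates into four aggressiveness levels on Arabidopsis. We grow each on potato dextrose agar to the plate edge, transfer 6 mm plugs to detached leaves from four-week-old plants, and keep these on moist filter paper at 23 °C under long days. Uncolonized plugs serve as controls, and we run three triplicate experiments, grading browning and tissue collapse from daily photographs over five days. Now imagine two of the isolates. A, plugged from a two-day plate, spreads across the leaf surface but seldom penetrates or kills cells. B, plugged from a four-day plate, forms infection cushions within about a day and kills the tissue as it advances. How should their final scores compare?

I first wonder whether A's faster growth could earn it the higher score. It fills a plate in half the time and may well cover a leaf sooner. But the grading concerns browning and collapse, and surface hyphae that seldom penetrate or kill cells cause little of either. For growth rate to reverse the ranking, B would have to advance so slowly that most of the leaf remained healthy on day five. Assuming a standard plate, B grows roughly a centimetre a day on agar, and an Arabidopsis leaf is only a couple of centimetres long. Even at half that speed, with a day to form cushions, it has time to destroy most of the leaf.

I also consider whether A's mycelium or senescence of the detached leaf could be mistaken for disease. Five days in moist, lit conditions may bring some yellowing, but the uncolonized controls will show that background, and neither yellowing nor surface webbing closely resembles brown, collapsed tissue.

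I therefore expect B to score clearly higher than A. B should fall at or near the most aggressive level, with extensive necrosis, and A at or near the least aggressive, with largely intact tissue beneath its mycelium.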